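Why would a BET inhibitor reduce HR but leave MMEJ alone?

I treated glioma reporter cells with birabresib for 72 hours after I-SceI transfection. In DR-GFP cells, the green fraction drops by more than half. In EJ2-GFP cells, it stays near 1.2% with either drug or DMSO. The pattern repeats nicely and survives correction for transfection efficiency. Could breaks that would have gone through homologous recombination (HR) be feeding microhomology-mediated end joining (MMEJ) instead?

Before invoking competition, find out what the drug does without I-SceI. Birabresib can raise GFP in EJ2-GFP cells that never receive the nuclease. If real repair falls while that background climbs, the total can stay flat. Such an error repeats faithfully and survives transfection correction.

Set up four conditions in each line: DMSO alone, drug alone, DMSO with I-SceI, and drug with I-SceI. Keep your dose and 72-hour exposure. If the first two match, your comparison is reasonable. If drug alone adds an appreciable share of that 1.2%, report the result as confounded. Subtracting each background gives only a rough guide because additivity is uncertain.

In that event, switch to non-replicating plasmids cut in vitro:

1. Use differently colored reporters for HR, MMEJ, and non-homologous end joining (NHEJ), plus a transfection marker. An MMEJ substrate with 6-base microhomologies set 10 bases back from the break favors dependence on polymerase theta.
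2. Give drug or DMSO about two hours before transfection. Under each treatment, transfect cut and intact reporters in parallel, so that changes in expression can be corrected.
3. At 24 hours, measure fluorescence by flow and verify an unchanged cell cycle.
4. Compute F = (reporter-positive count × mean intensity)/(marker-positive count × mean intensity). Compare percent repair, 100 × F(cut)/F(intact), across treatments.
5. Expect polymerase theta knockdown to remove much of the MMEJ signal. A DNA-PKcs inhibitor should almost erase NHEJ and lift the other two severalfold. Neither replaces the drug-alone wells.

The cause of the background is unknown, and its reach across drugs and lines is poorly established, so let your own wells decide. Also, reduced plasmid repair is only supporting evidence for chromosomal inhibition, given the shorter treatment and absence of native chromatin and replication.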